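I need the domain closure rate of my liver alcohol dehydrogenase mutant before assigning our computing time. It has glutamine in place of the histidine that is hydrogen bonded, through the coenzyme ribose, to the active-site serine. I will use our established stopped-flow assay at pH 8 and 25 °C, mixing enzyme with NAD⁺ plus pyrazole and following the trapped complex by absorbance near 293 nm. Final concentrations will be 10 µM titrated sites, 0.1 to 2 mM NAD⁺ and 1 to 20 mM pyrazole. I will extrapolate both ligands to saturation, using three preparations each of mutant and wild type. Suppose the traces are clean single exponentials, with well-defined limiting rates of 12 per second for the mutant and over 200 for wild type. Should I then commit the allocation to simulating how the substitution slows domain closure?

A rate of 12 per second has a half-time near 60 milliseconds, far longer than a stopped-flow dead time, so I trust the instrument to measure it. Even the lowest NAD⁺ concentration is ten times that of the sites, which makes depletion small. Extrapolating both ligands to saturation removes slow bimolecular binding as an explanation, and three preparations make a bad batch unlikely. I would believe that something in the mutant is at least sixteen times slower.

But which step is it? The absorbance comes from the adduct between zinc-bound pyrazole and the nicotinamide ring. To make it, the enzyme must close, exchange its zinc-bound water for pyrazole, lose a proton to solvent and form the bond. The limiting rate reports closure only if the other steps are considerably faster. That may hold for wild type, but this histidine is the outer end of the relay that carries protons from the buried zinc ligand through the serine and ribose. Glutamine can preserve a hydrogen bond, but it cannot accept and pass on the proton.

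Could proton release become as slow as 12 per second? Even a fully exposed group with a pKa of 8 gives its proton to water only a few hundred times per second. Buffer and hydroxide can speed that up, but they have poor access to a closed active site. Without the relay, tens per second is entirely plausible. The mutant could therefore close at 200 per second or faster, then wait to lose its proton, and still give a clean exponential that saturates at 12. I would be simulating a closure defect that did not exist.

I cannot exclude slower closure, since the histidine contacts the coenzyme and closure is coupled to deprotonation, but I think impaired proton transfer is at least as likely. I will hold the allocation and first measure the limiting rate across pH and in D₂O at matched ionization. A steep rise with pH and a substantial isotope effect would point the simulations toward proton transfer.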